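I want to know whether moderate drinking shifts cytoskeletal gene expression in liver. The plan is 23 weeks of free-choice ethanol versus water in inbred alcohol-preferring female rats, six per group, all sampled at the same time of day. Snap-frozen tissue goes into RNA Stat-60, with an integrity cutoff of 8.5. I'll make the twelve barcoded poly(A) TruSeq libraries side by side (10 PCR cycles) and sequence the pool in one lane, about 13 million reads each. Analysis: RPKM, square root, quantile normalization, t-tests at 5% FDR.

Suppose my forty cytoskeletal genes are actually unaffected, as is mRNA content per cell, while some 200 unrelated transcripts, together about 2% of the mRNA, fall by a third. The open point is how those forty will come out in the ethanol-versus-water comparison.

RPKM measures each transcript's share of the library, so when some transcripts fall, every other share rises even if its copy number per cell is unchanged. That could in principle make my forty genes look induced by ethanol.

The size of the effect depends on how much of the pool is lost. A third of 2% is about 0.67%, so unaffected genes would rise by a factor of at most about 1/0.993, or 0.7%. That is roughly 0.01 on a log2 scale, and about 0.3% after taking square roots. Quantile normalization will tend to remove even this shared shift, and moving 200 transcripts modestly among more than ten thousand expressed genes will barely disturb the distribution it relies on.

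For comparison, a gene with 1,000 reads has about 3% counting noise per library, and variation between rats, even inbred ones, is likely to be roughly 10 to 20%. With six animals per group, the standard error of the difference would be around 6 to 12%. The compositional shift is about a tenth of that or less, far too small to change the result. Preparing the libraries together, sharing a lane and sampling at the same time of day also keep batch and circadian effects from lining up with treatment.

The forty cytoskeletal genes should therefore come out unchanged, with ethanol-to-water ratios scattered around 1 and no appreciable common direction. About two may reach an uncorrected p below 0.05 by chance, but I expect none to survive the 5% FDR cutoff, allowing for an occasional stray false positive. The significant list should consist mainly of those among the 200 reduced transcripts that are abundant and consistent enough to detect. The plan will give the right answer for the cytoskeletal set.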